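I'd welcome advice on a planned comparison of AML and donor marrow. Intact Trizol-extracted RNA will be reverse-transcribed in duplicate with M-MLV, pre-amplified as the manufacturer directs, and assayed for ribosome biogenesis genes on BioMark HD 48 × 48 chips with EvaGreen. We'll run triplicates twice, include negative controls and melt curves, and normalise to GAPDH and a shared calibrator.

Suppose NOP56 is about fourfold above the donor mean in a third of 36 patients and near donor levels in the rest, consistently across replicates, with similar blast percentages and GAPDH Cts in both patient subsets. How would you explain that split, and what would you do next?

The most likely explanation is a real subgroup of about 12 patients whose leukaemias express more NOP56. AML is genetically diverse, and NOP56 is a MYC target, so stronger MYC activity and ribosome production in some cases is a sensible first hypothesis. Similar blast percentages argue against differences in tumour content, and similar GAPDH Cts argue against a shifting reference.

Could pre-amplification or the tiny reaction chambers create the split? Pre-amplification can favour one amplicon over another, but that bias is largely the same in every sample and cancels against the calibrator. To explain your result, it would have to shift NOP56 by two cycles in the same 12 patients through both reverse transcriptions, while leaving the others alone. Sampling noise in small volumes affects scarce templates and produces scattered replicates, whereas NOP56 is well expressed and your replicates agree. The platform is therefore not a credible cause.

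I would next look at the other genes on your chips. If transcripts such as FBL, NOP58 and NCL rise in the same patients, that points to a coordinated ribosome biogenesis programme, and I would measure MYC and 47S pre-rRNA. If NOP56 rises alone, look at its copy number and locus-specific regulation. Then compare the subsets by karyotype, NPM1 and FLT3 status, and differentiation stage, and see whether NOP56 protein follows the RNA. With 12 patients against 24, treat any clinical associations as leads for a larger cohort.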